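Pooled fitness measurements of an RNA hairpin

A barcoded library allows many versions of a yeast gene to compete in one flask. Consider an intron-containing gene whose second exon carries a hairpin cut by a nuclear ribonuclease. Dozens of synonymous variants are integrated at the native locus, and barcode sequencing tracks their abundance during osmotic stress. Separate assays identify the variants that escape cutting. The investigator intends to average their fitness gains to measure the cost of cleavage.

That average may be too low. Some recodings can create a splice acceptor, which pairs with the upstream donor and commits transcripts to spliceosome-mediated decay. These variants escape the nuclease yet still lose RNA, and barcode counts cannot reveal why.

First, screen every variant and its flanks for new acceptor motifs, especially those following a pyrimidine-rich tract and a plausible branch point. Next, add small in-frame deletions at the hairpin tip, verifying that they block cleavage and preserve protein function. Include donor-disabled versions of the parent, the suspect variants and the deletions, since donor loss also removes native splicing.

Added splicing is indicated when a variant trails the deletions, catches up once its donor is disabled, and the donor mutation alone has little effect. Confirm junctions by RT-PCR across the donor, edit and native acceptor, preferably in a nuclear exosome mutant. Average only cleavage-resistant alleles without new junctions, and repeat at several stress strengths.

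Evidence for this artifact comes from a single gene, so the affected share of a library must be measured rather than assumed.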